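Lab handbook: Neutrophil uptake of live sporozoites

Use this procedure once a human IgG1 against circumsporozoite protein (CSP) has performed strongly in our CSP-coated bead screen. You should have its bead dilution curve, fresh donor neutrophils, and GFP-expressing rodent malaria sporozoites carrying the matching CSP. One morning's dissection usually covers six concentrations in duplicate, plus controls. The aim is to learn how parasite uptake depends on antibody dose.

1. Start near the concentration where bead activity disappears. Beads can greatly understate potency, so reusing their range probably overshoots.
2. Dilute fivefold, for example 125, 25, 5, 1, 0.2 and 0.04 ng/mL. Antibodies needing about 1 µg/mL on beads can drive robust sporozoite uptake at a few ng/mL.
3. Check top-dose viability without neutrophils, because direct killing confounds uptake.
4. Compare with no-antibody wells, since this range rests on limited evidence. Shift lower if uptake is uniformly high. If it is still rising at the top, extend upward while monitoring viability.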